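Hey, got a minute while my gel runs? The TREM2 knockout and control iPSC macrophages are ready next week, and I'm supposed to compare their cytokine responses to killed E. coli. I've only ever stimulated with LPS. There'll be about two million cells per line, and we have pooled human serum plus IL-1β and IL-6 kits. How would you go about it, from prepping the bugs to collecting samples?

Treat it like your LPS experiment, with a bacterial dose series. This week, grow E. coli to mid-log, wash twice in PBS, and plate for counts before killing at 70°C for 30 minutes. Confirm nothing grows, then freeze single-use aliquots.

Seed 30,000 macrophages per well in a 96-well plate and rest them for two days. Keep M-CSF equal, as TREM2 knockouts can survive poorly without it. On the day, opsonise the bugs in 10% human serum, not heat-inactivated, for 30 minutes at 37°C, then wash. Add 1, 10 and 100 bacteria per cell and spin at 300 g for three minutes.

In triplicate, run those doses with and without opsonisation, plus medium, a mock serum preparation without bugs, and 100 ng/ml LPS. Include an IL-1β positive control of LPS for three hours followed by 10 µM nigericin for one, because killed bacteria may release little. That's 30 wells, or 900,000 cells per line, so you can just afford both 6 and 24 hours. If the yield is short, keep 24.

Spin the supernatants and freeze aliquots at −80°C. Try IL-1β at 1:2 and IL-6 at 1:10 and 1:100. Count nuclei afterwards so that cell loss doesn't pass for a weaker response, and repeat across three differentiations before believing a genotype effect.

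TREM2 knockouts may ingest fewer bugs at the same dose, so check uptake in spare wells using fluorescent bacteria, with and without opsonisation, counterstaining those left outside. Cytokines needn't follow uptake, so before blaming it for a difference, match intracellular loads or use a verified cytochalasin D block in both lines.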